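Anyone enriching the sequences that distinguish two DNA samples by subtractive hybridization would assume that longer annealing is better. However, prolonging the first step uses up single strands needed in the second, and there may be no library left to amplify.

Likewise, surplus 1,3-diaminopropane ought to tie polymer chains together more thoroughly. Instead the material softens at a lower temperature, probably because the linker closes into useless rings. Both steps, overdriven, seem to consume something that the final product needs.

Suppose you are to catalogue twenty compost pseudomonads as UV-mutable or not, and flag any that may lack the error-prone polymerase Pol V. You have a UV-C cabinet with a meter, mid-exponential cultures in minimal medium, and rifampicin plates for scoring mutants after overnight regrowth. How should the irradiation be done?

The open choice is the strength of a treatment whose product is collected later. Too much can exhaust what the later stage depends on. Here dose stands for annealing time or linker, and the resource at risk is probably living cells. Overexposure would fill the catalogue with false negatives.

Never infer missing Pol V from a negative at 100 J/m² alone. Pseudomonads with little response there can show roughly 5- to 60-fold induction at 5 J/m², and several Pol V operons are no assurance of UV tolerance. Stalled annealing can be restarted with an additive, but dead cells cannot, so adjust the exposure itself.

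1. Divide independent cultures among 0, 2, 5, 10, 20 and 100 J/m².
2. Measure survival immediately.
3. Regrow in darkness and count resistant and viable cells.
4. Divide each median mutant frequency by the unirradiated median.
5. Accept a negative only if the series includes low doses with good survival.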